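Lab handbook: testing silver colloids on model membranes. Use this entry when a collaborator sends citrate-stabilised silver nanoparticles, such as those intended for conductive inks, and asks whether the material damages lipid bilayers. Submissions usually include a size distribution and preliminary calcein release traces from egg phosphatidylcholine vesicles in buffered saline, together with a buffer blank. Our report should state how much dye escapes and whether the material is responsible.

Always run a non-ionic medium alongside saline. With citrate gold, the NaCl used for osmotic balance can determine whether vesicles leak. That evidence does not establish how silver behaves, so test each submission as follows.

1. Encapsulate 50 mM calcein in 3 mM citrate, then pass the vesicles through a size exclusion column equilibrated with buffered sucrose. This clears external dye without introducing NaCl.
2. Make sucrose and NaCl media at the same pH in the same buffer, adjusting each to the measured osmolarity of the dye solution. Otherwise, osmotic stress confuses the comparison. For example, 500 mM sucrose has over twice the osmolarity of 100 mM NaCl.
3. Follow fluorescence with and without silver in both media, using one vesicle preparation and one particle-to-lipid ratio. This is the essential step. A saline blank stays flat whether silver acts independently or needs salt, whereas silver in sucrose separates those possibilities.
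4. Run another pair, with and without silver, omitting both osmolytes. This checks for protection by sucrose, and the silver-free sample measures leakage from osmotic imbalance.
5. Add Triton to obtain the fully lysed signal, then convert each reading F to percentage release with 100 × (F − Fblank)/(FTriton − Fblank). Take the blank from the matching medium because baselines can differ. Mix silver with free calcein too, because quenching could conceal release.
6. Collect electron micrographs, light scattering data and plasmon spectra in both media. Particles may bind without releasing dye, and salt may aggregate them, so fluorescence cannot explain what happened at the membrane.
7. Name the medium in every conclusion, because collaborators may use the material elsewhere. Call release seen only in NaCl salt-dependent. If it also occurs in sucrose, state that added salt is not needed. Make no claim about cells, which require separate testing.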